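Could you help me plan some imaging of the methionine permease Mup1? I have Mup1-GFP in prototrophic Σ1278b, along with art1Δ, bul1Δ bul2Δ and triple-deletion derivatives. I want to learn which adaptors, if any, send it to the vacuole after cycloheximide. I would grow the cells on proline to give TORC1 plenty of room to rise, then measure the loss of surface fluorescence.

Picking proline to lower TORC1 may also change which adaptors are needed. For Can1 in your background, cycloheximide requires Bul1/2 rather than Art1 on ammonium without substrates, yet apparently neither on proline, where data are scarce. Start with methionine-free cultures of the wild type and triple deletion on each nitrogen source, imaged with and without cycloheximide. Wherever the mutant still internalizes Mup1, report the three adaptors as dispensable there and examine Rsp5 and the remaining arrestins. Wherever only the wild type responds, add your other two strains and assign the adaptor for that medium.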